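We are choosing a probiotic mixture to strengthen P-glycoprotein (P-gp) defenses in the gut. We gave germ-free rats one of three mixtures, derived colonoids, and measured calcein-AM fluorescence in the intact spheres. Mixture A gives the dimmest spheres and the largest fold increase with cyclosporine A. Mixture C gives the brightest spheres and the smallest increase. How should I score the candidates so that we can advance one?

Mixture C could still be your best candidate. Bacteria can boost P-gp while strongly inducing the carboxylesterases that make calcein fluorescent. Moreover, an apical-in sphere exports substrate into its own cavity. Your intensities therefore cannot order the mixtures by efflux.

The inhibitor response does not settle it. With rate constants h for hydrolysis, p for pumping, and d for passive escape, a simple model gives an inhibited-to-vehicle ratio of 1 + p/(h + d). Faster cleavage alone can produce both brighter spheres and a smaller response. That explanation remains untested in your rats, so assay esterase expression and lysate hydrolysis in the current passage.

To rank the mixtures, prepare insert monolayers rat by rat, verifying tight barriers and apical P-gp. Follow digoxin, which requires no cleavage, across them in each direction. Include vehicle and tariquidar, which is more selective than cyclosporine A. Permeability equals linear transport rate/(area × initial donor concentration), and the efflux ratio is basolateral-to-apical permeability over the reverse. Score each mixture by how much efflux tariquidar removes, and investigate any disagreement with apical staining before choosing.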